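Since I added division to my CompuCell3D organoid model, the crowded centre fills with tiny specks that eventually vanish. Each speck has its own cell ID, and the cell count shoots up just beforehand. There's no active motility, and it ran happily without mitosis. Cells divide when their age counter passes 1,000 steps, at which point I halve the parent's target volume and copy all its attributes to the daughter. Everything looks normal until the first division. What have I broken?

You probably aren't resetting the age counter. Both cells inherit an age above 1,000, so they divide at every check, halving their target volumes until they vanish.

- In update_attributes, zero the parent's age and halve its target volume before calling clone_parent_2_child(), so both cells inherit the new values.
- Make sure target volume regrows, or each generation will still shrink. Add about the original target divided by 2,000 per step, capped at the original.

Print the step, ID, age and target volume at each division. Divisions on consecutive checks confirm the missing reset. If central cells still vanish with normal targets, they're being crushed, so raise lambdaVolume and require a minimum actual volume for division. Randomising starting ages also stops everything dividing at once.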